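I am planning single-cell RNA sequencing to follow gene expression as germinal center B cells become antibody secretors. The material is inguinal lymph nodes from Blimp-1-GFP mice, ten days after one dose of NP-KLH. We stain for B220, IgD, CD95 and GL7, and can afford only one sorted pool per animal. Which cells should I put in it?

From B220-positive, IgD-low, CD95-positive cells, pool the GL7-positive cells with the GL7-low or negative cells that are GFP-bright. Rising Blimp-1 apparently comes with loss of GL7, so a GL7-high pool would cut your trajectory short, omitting its later mutated cells. Exclude GL7-negative GFP-dim cells, which are mostly germline, probably extrafollicular, and could be mistaken for intermediates.

This pattern has only modest support, from spleen and another antigen. Before making libraries, sequence V genes from a few cells in each fraction, including the excluded one, and compare them with follicular B cell background.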